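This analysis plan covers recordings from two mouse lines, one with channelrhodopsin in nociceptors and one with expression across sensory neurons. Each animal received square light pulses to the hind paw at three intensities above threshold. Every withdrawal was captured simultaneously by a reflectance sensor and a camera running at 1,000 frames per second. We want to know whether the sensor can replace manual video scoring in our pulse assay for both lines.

Slow ramps would be needed if we were asking whether the lines respond alike, since synchronized firing under pulses can obscure biological differences. Here, two instruments time the same movement, so afferent synchrony cannot conceal a disagreement between them. The existing pulse recordings are sufficient.

A scorer blind to the sensor output will mark light onset and the first frame of paw movement. For every trial, we will subtract video latency from sensor latency and plot that difference against the mean of the two. We will estimate bias and 95% limits of agreement, accounting for repeated trials within mice.

Fast and slow responses will be summarized separately, divided at the trough of the video latency histogram, which we expect near 75 ms. We will also examine errors by line and intensity, and count missed withdrawals and false detections.

The sensor will be adopted if its agreement and detection rates meet tolerances fixed before scoring. That conclusion will apply to pulse-evoked withdrawal on this rig.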